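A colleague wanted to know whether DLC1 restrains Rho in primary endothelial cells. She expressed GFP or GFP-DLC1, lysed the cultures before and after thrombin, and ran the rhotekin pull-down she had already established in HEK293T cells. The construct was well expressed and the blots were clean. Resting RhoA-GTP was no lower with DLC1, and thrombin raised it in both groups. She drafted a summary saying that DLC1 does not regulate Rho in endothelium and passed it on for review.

That summary risks reporting a working GAP as inactive. DLC1 can block Rho activation at the basal membrane of endothelial cells while total RhoA-GTP stays undiminished. Lysis mixes that pool with the rest, so even a flawless blot can miss the effect. Success in HEK293T cells does not validate the assay for endothelium.

She should measure the basal pool before concluding anything.

1. Express dT-2xrGBD, a fluorescent sensor that binds endogenous Rho-GTP, with GFP, GFP-DLC1 or catalytically dead GFP-DLC1-R677E. Both controls are needed because the mutant can act as a dominant negative.
2. Plate at equal density on fibronectin-coated glass, using the least sensor that gives a clear control response.
3. Image by total internal reflection fluorescence (TIRF), with locked focus and a fixed angle. This step matters most, because the sensor moves to active Rho without getting brighter.
4. Record every 10 seconds for 3 minutes before thrombin and 12 minutes after it.
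5. Divide the background-subtracted mean intensity in each cell's footprint, F(t), by its prestimulus mean, F0.
6. Compare F(t)/F0 at a time chosen beforehand, about 2 minutes, in at least three independent experiments. Evidence on the effect size is thin, so a pilot should set cell numbers.
7. Track footprints and check a vehicle addition and an inert membrane marker, since contraction and detachment also alter the signal.
8. Repeat the pull-down in parallel, blotting total RhoA because its abundance may differ between constructs.

If both controls rise while the DLC1 trace stays flat, her preserved bulk response becomes evidence for local inhibition. She could then report suppression of basal Rho activation, though she could not assign it to one isoform or to adhesions. Normalization erases resting differences, so any baseline claim needs separate support from stress fibers, focal adhesions, traction or phospho-cofilin staining.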